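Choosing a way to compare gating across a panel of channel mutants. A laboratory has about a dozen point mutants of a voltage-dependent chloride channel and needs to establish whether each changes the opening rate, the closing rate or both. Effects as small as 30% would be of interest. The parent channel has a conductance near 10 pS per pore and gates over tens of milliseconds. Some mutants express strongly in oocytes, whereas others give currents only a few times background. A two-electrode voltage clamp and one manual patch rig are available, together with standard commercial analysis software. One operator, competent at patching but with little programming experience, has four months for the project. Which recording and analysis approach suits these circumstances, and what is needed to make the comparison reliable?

I would use macroscopic relaxations for the whole panel, reserving single channels for two or three ambiguous mutants. For a two-state gate, the opening rate is Po/tau and the closing rate is (1 - Po)/tau, so commercial exponential fitting is enough.

Start with two-electrode voltage clamp. From a maximally activating prepulse, step through roughly -160 to +60 mV in 20 mV increments, then measure tails at a fixed voltage. Use macropatches when relaxations approach the clamp's settling time.

Reliability depends on a few things:

- Keep currents to a few microamps by adjusting the RNA, limiting series resistance errors.
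- For weak expressers, try more RNA and longer incubation, and subtract matched uninjected controls. Move to patches if background still distorts the fits.
- Record about eight to ten oocytes per mutant across three batches, with same-day parent controls. Report rate ratios with confidence intervals.
- Hold chloride, pH and temperature constant, since a few degrees can mimic a 30% effect.
- Check that relaxations are single exponentials, and standardize any slow gate with a conditioning pulse.
- Verify maximal Po by noise analysis or single channels, because normalized tails give only relative values. If the channel is CLC-0, exclude zero-current events longer than about five fast closed-time constants from single-channel records, even in inactivation-suppressed mutants, since slow-gate closures lower the apparent Po and opening rate.

Allow one month to establish the parent's reproducibility, two for the panel and one for patching. Single channels throughout would resolve complex gating better, but would probably overrun your four months.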